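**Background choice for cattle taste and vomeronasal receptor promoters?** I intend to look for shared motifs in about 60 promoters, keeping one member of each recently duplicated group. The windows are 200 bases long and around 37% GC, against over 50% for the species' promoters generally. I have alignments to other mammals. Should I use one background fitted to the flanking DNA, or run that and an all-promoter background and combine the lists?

**Best answer:** People will warn you that paralogues create spurious motifs, but you have already thinned out the recent copies. Look instead at the fact that your correction for composition would be applied during the search itself. Adjusting for a nuisance also discounts any real effect that resembles it, and a weak effect, once discounted, cannot compete with the best accidents among millions of candidate patterns.

Your nuisance is AT-rich DNA, and the effects at risk are short AT-rich binding sites. In mouse olfactory receptor promoters, a locally fitted background hides real homeodomain sites that an all-promoter background brings out. Whether your genes have comparable sites is unknown, so treat this as a suspicion. If they do, the flanking model alone could leave you believing that they don't.

Combine the two. Build one model from a few kilobases around your start sites and one from all cattle promoters, and change nothing else between runs. Keep both lists, since a generic background can lose motifs too.

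Deal with composition afterwards, correcting for the number of candidates:

- Compare each motif's count with 10,000 shuffles that preserve dinucleotides.
- Compare proximal sites with those in the next 200 bases upstream, by a one-sided binomial test.
- Compare conservation inside and outside sites, by a one-sided rank-sum test.

An AT-rich motif that appears only under the all-promoter model, yet passes all three, would show that the flanking model was hiding something.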